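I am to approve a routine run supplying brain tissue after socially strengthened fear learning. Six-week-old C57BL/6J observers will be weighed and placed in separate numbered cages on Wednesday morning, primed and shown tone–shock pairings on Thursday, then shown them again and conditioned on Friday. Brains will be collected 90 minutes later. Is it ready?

The timetable treats the days in the cage as neutral storage. Yet organisms arrive at a test already shaped by their upkeep. A probiotic bacterium killed by serum after growing in rich broth can, inexplicably, thrive in it after growing in minimal medium.

My broth is the numbered cage. If it dampens learning, I will bank brains labelled as strong learners that are nothing of the kind.

On the little evidence available, it does: isolating C57BL/6J observers from 24 hours before observation weakens their later fear acquisition, by an unknown route. I will amend the plan to number tails, keep familiar groups of about four together on both nights, and hold mice alone for only about 15 minutes before Friday's conditioning.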